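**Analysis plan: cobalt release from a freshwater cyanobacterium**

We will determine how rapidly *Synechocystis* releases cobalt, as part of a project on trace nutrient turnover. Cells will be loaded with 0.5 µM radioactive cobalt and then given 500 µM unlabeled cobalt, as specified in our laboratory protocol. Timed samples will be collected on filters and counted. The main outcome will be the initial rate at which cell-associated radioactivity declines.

An unlabeled chase is also a metal exposure, and increasing it can slow tracer loss. Zinc-replete *Cupriavidus metallidurans* lacking its resistance plasmids shows roughly 40% slower initial net zinc efflux in buffer at 1 mM than at 0.1 mM. We will therefore not assume that our large excess gives the fastest release.

One loaded batch will be divided between chases of 500 µM and 50 µM cobalt, the latter still a hundred times the tracer. Counts at matched times will be divided by starting counts, and the two retention curves will be compared. If 500 µM consistently leaves more label, we will try 50 µM first for the main series.

Is the lower dose certain to help? It is not. The slowdown is dependable for zinc in that strain, but it is not established for cobalt or cyanobacteria, so 50 µM is only a candidate. The split batch will show directly whether the dose matters in our cells. We will choose the concentration from those curves and present all results as net rates at that concentration.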